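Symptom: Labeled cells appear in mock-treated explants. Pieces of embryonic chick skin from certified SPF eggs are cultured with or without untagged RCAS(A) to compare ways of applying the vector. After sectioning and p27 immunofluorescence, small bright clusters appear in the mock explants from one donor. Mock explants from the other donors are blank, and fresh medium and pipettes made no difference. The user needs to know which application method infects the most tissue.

Likely cause: That donor may express Gag (p27 and p19) from endogenous proviruses. This is common despite SPF certification, varies among flockmates and mimics infected clones. Blank mocks therefore cannot validate the staining in other explants.

Remedy: Rescore every explant with subgroup A envelope antiserum or an A-specific gp85 in situ probe, since the endogenous loci are subgroup E. Validate the reagent on known infected tissue. Endogenous clusters should be envelope-negative, whereas envelope-positive mocks suggest contamination or a nonspecific reagent. Rates in skin are unknown, so check additional untreated donors for Gag.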